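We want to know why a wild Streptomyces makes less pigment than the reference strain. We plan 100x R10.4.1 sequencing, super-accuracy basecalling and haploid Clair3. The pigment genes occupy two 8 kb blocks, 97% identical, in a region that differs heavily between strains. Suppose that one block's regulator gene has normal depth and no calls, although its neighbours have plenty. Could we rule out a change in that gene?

Most people would ask about nanopore errors, but your chemistry, basecalling and depth ordinarily give excellent SNP calls. I am more concerned that the gene has a near twin and lies among many strain differences. An aligner chooses the closest match, and once a sample departs far enough from its reference, the closest match need not be a read's origin. Two sources then share a pileup, and a true change may lack the support to be called.

Reads from your other pigment block could supply the reference base just where the regulator has changed, leading you to discard a good candidate. Traffic in both directions can keep depth level, and correct calls next door guarantee nothing.

You could therefore conclude only "no variants called; sequence unresolved in a variant-dense repeat". To go further, examine allele fractions in both blocks, since identity requires nearly uniform reference support. Try Medaka with the matching model, which has limited evidence of recovering these misses. Then build each block's consensus from reads anchored well into unique flanking DNA, and exclude a change only if those reads cleanly support the reference regulator.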